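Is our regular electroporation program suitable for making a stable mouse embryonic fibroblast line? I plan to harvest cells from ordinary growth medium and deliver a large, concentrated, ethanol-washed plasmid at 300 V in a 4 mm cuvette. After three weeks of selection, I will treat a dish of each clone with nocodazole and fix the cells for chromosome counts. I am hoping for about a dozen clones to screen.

Most people would simply run the regular program, and here they would be right.

The time to reconsider is when cells spend the night in nocodazole before being pulsed. That order of events, with a large plasmid at 300 V in your size of cuvette, kills the majority of cells in one mouse embryonic fibroblast line, and possibly others. Most survive 250 V after a 15-hour exposure. Since the effect varies between labs, anyone using that order should begin at about 83% of their normal voltage, try the normal setting alongside it, and keep the one producing more live transfected cells.

Your cells, however, go into the cuvette from ordinary growth medium. They first meet nocodazole three weeks later, in dishes destined for fixation, and that cannot affect their survival of the earlier pulse. Even in the line just mentioned, most untreated cells tolerate 300 V with concentrated, ethanol-washed DNA like yours.

Your chromosome counts therefore give you no reason to change the delivery. Electroporate at 300 V, select as you normally do, and pick your dozen clones.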